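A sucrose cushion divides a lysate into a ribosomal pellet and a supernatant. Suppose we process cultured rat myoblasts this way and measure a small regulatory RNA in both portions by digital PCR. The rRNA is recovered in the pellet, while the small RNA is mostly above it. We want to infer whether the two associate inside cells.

Let b be the share originally bound, c the probability of cross-linking, and s the survival of unlinked complexes. Ignoring background, pellet/total ≈ b[c + (1 − c)s]. For labile complexes s approaches zero, leaving bc, so mild fixation mimics weak association.

We must therefore raise c. Treat cells with 0, 0.5, 1, 2% and more formaldehyde for 10 minutes at room temperature, quench, and sonicate, which spares fixed polysomes. Choose the plateau in pellet/total, or the last dose allowing efficient lysis, provisionally about 2%. Since c remains unknown and bystanders can be captured, the ratio shows cosedimentation without determining b.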